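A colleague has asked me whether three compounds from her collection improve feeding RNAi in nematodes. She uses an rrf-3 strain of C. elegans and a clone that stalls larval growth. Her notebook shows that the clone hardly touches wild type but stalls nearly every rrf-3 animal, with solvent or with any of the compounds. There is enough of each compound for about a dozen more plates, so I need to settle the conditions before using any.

I need the solvent control lower before I can see an improvement. My reflex is to cut the RNAi bacteria to a half, a quarter and a tenth. But this clone barely works in wild type, so rrf-3 may only just reach the knockdown needed to stall. Losing a third of the dose might nearly abolish the phenotype. At a quarter, even a useful compound could look inactive.

I'll pilot on solvent plates, blending density-matched cultures so that RNAi bacteria make up 100%, 85%, 75%, 67% and 50% of the volume, with empty vector as the remainder. I want the strongest blend that stalls about 5–20%, which leaves ample room for a rise. If the response vanishes between two blends, I'll test between them. Only persistently high penetrance would send me below 50%.

Then I'll seed compound and solvent plates from one blend, adding vector-only plates for each treatment to catch toxicity. Support for this narrow window is slim and may not carry over to her clone, so my pilot will decide.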